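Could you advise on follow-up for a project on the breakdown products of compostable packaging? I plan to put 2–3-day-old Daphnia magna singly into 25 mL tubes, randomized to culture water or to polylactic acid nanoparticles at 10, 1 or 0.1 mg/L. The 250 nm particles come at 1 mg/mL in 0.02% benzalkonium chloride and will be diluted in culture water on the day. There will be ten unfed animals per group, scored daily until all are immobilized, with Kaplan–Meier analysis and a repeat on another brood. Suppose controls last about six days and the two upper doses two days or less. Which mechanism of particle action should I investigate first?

Before choosing a mechanism, I need to ask what these tubes would contain. Daphnia immobilization tests were developed for single dissolved chemicals, and a water-only control assumes that dosing adds nothing else that matters. This stock is a formulation, and its preservative is a cationic surfactant and biocide.

Working it through, 0.02% benzalkonium chloride is 200 mg/L. The particle doses are 100-, 1,000- and 10,000-fold dilutions, so they bring 2, 0.2 and 0.02 mg/L of it. Daphnia are immobilized within 48 hours at roughly 0.005–0.05 mg/L. Both upper doses exceed that range, and even the lowest could shorten survival.

Could the particles bind enough to protect the animals? Some will adsorb, but the top dose would need roughly 98% or more to stay bound after dilution, which I find implausible. Randomization and a second brood won't help, because preservative and particles always rise together.

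So I wouldn't investigate a particle mechanism yet, since benzalkonium chloride is the likeliest cause of those early losses. I would add preservative-only groups at 2, 0.2 and 0.02 mg/L, plus particle-free supernatant at matching dilutions, and expect them to reproduce most or all of the effect. Alongside these, I would test preservative-free or thoroughly dialysed particles, checking residual surfactant and particle size afterwards. Only toxicity that persists in the clean particles would justify mechanistic work on polylactic acid.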